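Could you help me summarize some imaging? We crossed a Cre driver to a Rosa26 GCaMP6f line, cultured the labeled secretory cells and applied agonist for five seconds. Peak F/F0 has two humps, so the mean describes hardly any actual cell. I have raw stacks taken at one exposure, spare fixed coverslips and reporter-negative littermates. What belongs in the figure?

Begin with a scatterplot of each cell's peak ratio against its resting fluorescence after background subtraction. Then compare time to peak, half-width, noise and bleaching between the humps.

If the lower hump holds barely visible cells with normal time courses, suspect low indicator expression first. Rosa26 does not guarantee uniformity, and F/F0 cancels expression only when resting GCaMP fluorescence, G, far exceeds cellular autofluorescence, A. The measured increase above one is the true increase multiplied by G/(G + A), so identical calcium signals could yield ratios several times apart.

If those cells are instead bright, consider high resting calcium. If brightness is similar or timing differs, test physiological explanations.

Stain your spare coverslips for GFP and a cell identity marker, and image littermate cells to estimate A. These checks matter because the autofluorescence mechanism remains unconfirmed. Ionomycin alone cannot decide it, since A also biases F0/Fmax.

Where dimness tracks the split, show high and low basal fluorescence groups, each with its own count, amplitude and kinetics. Drop the overall mean, and make no claim of reduced calcium entry.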